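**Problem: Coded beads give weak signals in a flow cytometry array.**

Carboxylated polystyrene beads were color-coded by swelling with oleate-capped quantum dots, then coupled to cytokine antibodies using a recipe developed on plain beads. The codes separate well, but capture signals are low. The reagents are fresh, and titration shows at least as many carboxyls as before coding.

Oleate-capped dots are the clue: they collect at the surface and can leave only about a third of the couplable carboxyls, even as titration rises. Measure each coded population beside plain beads. Couple saturating N-APPA, a cleavable amine, using EDC/sulfo-NHS. Wash, cleave with 4 mM TCEP for 45 minutes, pellet, and read the supernatant pooled with two washes at 343 nm. Convert to moles released (ε = 8,000 M⁻¹cm⁻¹) and divide by bead mass. Treat that capacity as an upper limit, and reoptimize antibody input for each code.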